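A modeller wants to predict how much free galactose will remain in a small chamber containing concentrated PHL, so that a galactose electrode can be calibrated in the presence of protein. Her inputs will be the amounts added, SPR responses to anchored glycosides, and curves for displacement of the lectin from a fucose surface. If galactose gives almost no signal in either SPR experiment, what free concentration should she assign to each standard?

The natural move is to set free galactose equal to total galactose. But anchored-sugar signals require room for a linker, and displacement requires shared sites. PHL's galactose pockets offer neither, yet bind with a Kd around 1 mM.

With free sugar F and pocket concentration P, occupancy is F/(Kd + F), so total sugar equals F + PF/(Kd + F). At low sugar, 1 mM of pockets therefore holds about half.

Measure free galactose binding by isothermal titration calorimetry, subtracting dilution heats. Insert that Kd and the pocket concentration, and assign each standard the resulting F.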